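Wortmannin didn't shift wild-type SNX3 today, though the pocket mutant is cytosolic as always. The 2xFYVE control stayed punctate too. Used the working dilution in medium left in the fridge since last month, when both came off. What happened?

Your wortmannin has almost certainly gone off. It is unstable in culture medium, where it hydrolyses and reacts with amino acids and serum proteins, so a working dilution won't survive a month in the fridge. The punctate 2xFYVE tells you that endosomal PI3P was never depleted, and SNX3 therefore had no reason to move. The pocket mutant can't bind PI3P, so it stays cytosolic whether or not the drug works.

For the repeat:

- Thaw a DMSO stock aliquot kept at -20 °C and protected from light, and dilute it into warm medium immediately before use.
- Use the conditions that worked last month, or 100 to 200 nM for 15 to 30 minutes at 37 °C. Serum-free medium helps preserve activity.
- Include matched DMSO, ideally at 0.1% or less, and choose cells with modest expression, since abundant 2xFYVE can distort endosomes and be slow to come off.
- Image or fix promptly, because puncta can return during long incubations as the drug decays.

The quickest check is to treat one well of 2xFYVE cells and watch it live before committing the rest. The puncta should largely disperse within 10 to 20 minutes. If today's cells are still alive, you can do this on them.

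If a fresh dilution also fails, suspect the DMSO stock, particularly if it has been opened repeatedly and taken up water. Check the dilution arithmetic, then dissolve new powder in anhydrous DMSO. Alternatively, use VPS34-IN1 or SAR405 at about 1 µM for an hour. Both are more stable and more selective for VPS34, which makes most endosomal PI3P, so they are also better for longer treatments.

Discard the fridge dilution and freeze the stock in single-use aliquots. Record today's run as a failed inhibitor treatment, which gives you no reason to doubt last month's result.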